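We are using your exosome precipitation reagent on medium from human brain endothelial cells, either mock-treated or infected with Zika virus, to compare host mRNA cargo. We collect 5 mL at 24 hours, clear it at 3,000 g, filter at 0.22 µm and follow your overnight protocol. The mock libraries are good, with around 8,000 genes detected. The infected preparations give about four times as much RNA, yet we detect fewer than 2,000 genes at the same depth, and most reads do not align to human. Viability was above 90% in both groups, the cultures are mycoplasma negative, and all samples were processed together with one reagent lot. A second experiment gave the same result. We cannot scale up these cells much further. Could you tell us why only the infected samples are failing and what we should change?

The most likely explanation is that Zika RNA is taking over your infected libraries. Virions are about 50 nm, so they pass through the filter and precipitate with the vesicles, which can also carry viral RNA themselves. That would explain both the extra RNA and the lost host reads, and you should not need more cells to fix it.

1. Confirm this with your existing data by aligning the unmapped reads to your Zika strain. If they are not viral, check for adapter dimers and run a taxonomic classifier. Contamination introduced with the virus stock would be the next suspect.

2. Subsample the mock data to the same number of human reads as the infected data. If gene counts become similar and duplication is modest, deeper sequencing may rescue your current libraries. At 10% human reads, you would need roughly ten times the depth.

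3. For new preparations, try heat with RNase before precipitation. Heat opens flavivirus virions to digestion, while surviving vesicles shield their cargo. Add RNase A to 1 U/mL of cleared medium without detergent, incubate at 56°C for 1 hour, spin at 3,000 g for 15 minutes at 4°C and precipitate the supernatant. Drain well and lyse directly in a strong denaturant. Treat mocks identically. Zika may not clear fully and some cargo may be lost, so first compare untreated, heated and heated plus RNase pellets by plaque assay and viral RT-qPCR, and check host transcripts and vesicle integrity in mocks.

4. For RNA already extracted, or if that pilot fails, use antisense probes tiled across your strain with RNase H, alongside rRNA depletion. Follow with a low-input, random-primed kit with UMIs, and treat the mocks identically. This preserves your vesicle recovery but leaves any virion-associated host RNA. Pilot it on leftover RNA, checking Zika and two host transcripts by RT-qPCR.

5. Alternatively, use human exome capture, which suits fragmented mRNA and may work on your existing libraries. Oligo(dT) priming also helps because Zika RNA is not polyadenylated, but it misses fragments without tails and can misprime on A-rich viral regions.

6. If you need to show that the transcripts are in vesicles, add CD9/CD63/CD81 immunocapture, accepting lower yield and some residual viral RNA. Extra washes, repeat precipitation and size exclusion will not reliably remove virions, and RNase alone will not reach their genomes.

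Match future inputs by cell number or medium volume, since equal total RNA shortchanges the infected samples, and normalise to host reads only. Please also treat the pellets as infectious until inactivation is confirmed, because precipitation does not inactivate Zika.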